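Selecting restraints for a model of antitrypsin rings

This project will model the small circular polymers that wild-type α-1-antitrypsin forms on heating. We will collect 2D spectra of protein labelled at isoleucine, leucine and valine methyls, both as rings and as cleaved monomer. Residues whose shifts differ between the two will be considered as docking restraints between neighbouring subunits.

Every restraint will be judged against monomer cleaved at P1–P1′ by chymotrypsin. The more convenient Glu-C digest would hand the docking program two false patches near the base of sheet A, produced by cutting at P5–P4. Chymotrypsin's product reproduces the ring spectrum almost completely, so we expect few restraints.

1. We will digest overnight at 37 °C with 1.5 moles of antitrypsin per mole of bovine enzyme and finish with protease inhibitors. The labelling budget will allow for an uncertain loss as covalent complex.
2. Free cleaved protein will be collected from an anion exchange gradient of 0–1 M NaCl in 20 mM Tris at pH 8.0.
3. Rings and monomer will be measured at 328 K after exchange into the same buffer.
4. Undeuterated Glu-C product will supply assignments at 321 K. We will transfer these through spectra taken under matching conditions, pairing peaks within 0.05 ppm in ¹H first.

Only reproducible differences between the rings and the chymotrypsin product will enter the docking calculation.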